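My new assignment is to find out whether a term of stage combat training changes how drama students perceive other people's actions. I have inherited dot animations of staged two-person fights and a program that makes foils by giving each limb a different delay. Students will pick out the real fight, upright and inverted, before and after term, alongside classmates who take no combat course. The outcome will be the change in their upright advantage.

I should rebuild the foils with different delays inside each limb before anyone does the baseline session. The inherited program preserves each limb's own motion, which tends to make upright and inverted thresholds alike, perhaps because the foil still passes for human. I could end up reporting that training leaves the upright advantage unchanged when my task never captured that advantage.

All figures will have three randomly selected limbs and no head. With clip length S around 1.5 seconds and strength k, I'll generate three offsets between −kS/2 and +kS/2. Each foil limb reuses that set, freshly permuted across its joints. At each visit, I'll estimate k at 75 percent correct for both orientations and take inverted over upright. Then I can compare the change in that ratio between groups.

The basis for this is fairly slim and tells me nothing about training, so I'll check the task on colleagues first. I expect a ratio around two, against around one when the same offsets go to whole limbs.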